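A total understates a change whenever some of its ingredients fail to follow. In the kidneys of mice with Fabry disease, enzyme treatment lowers one class of a stored lipid, while hydroxylated classes persist for unknown reasons. Adding them together makes treatments look weaker, and more alike, than they are on the responsive class.

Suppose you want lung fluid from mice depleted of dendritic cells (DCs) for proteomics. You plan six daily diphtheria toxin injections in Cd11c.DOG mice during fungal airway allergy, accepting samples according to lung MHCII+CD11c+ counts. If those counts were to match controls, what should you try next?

Your acceptance test adds several cell types together, so those that escape depletion can obscure those that don't. Conventional DCs correspond to the responsive lipid. CD64+ inflammatory DCs go further than the persistent lipid, since they can expand beyond control numbers and fill the entire gap. You could discard usable samples.

Before raising the dose, bring us a fuller panel, because depletion can be effective with both total and CD11b+ counts undiminished. Use CD26 and CD64 to separate inflammatory DCs, then accept samples on losses of XCR1+ cDC1s and Mgl2+ cDC2s relative to challenged, toxin-treated wild types. Suspect the dosing if cDC1s, plasmacytoid DCs and alveolar macrophages persist.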